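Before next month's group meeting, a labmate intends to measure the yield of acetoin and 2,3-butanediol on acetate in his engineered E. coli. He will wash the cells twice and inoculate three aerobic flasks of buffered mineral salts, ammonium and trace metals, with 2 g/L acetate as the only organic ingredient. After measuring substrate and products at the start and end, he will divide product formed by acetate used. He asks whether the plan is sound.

The plan is sound. This calculation goes wrong when the medium offers another substrate. In one diol-producing E. coli strain, for example, 10 g/L yeast extract accounts for nearly everything made, although healthy growth makes it easy to credit acetate. Such cultures need a move to defined medium with vitamins and a starting dose of aspartate, along with a control for the remaining background.

His flasks contain no organic substrate except acetate, and washing removes spent preculture medium. There is no supplement to take the credit from. Adding aspartate would introduce a second carbon source, and at 2 g/L acetate supplements are reported to be unnecessary anyway.

He can proceed in the ordinary way:

1. He should prepare acetate, acetoin and butanediol standards in the same salts. Titers will be low, so the lower end of the calibration deserves the most care.
2. He should sample immediately after inoculation, so that any product arriving with the cells is included in the starting value.
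3. He should incubate the three flasks together and weigh them to allow for water loss.
4. At harvest, he should remove the cells promptly, keep the vials capped, and measure all three compounds, counting every butanediol peak if the stereoisomers separate.
5. For each flask, he should calculate yield as (final acetoin + final butanediol − starting acetoin − starting butanediol) / (starting acetate − final acetate), with all concentrations in g/L. Summing the products matters because the cells can convert one into the other.
6. He should give the mean and standard deviation, with the titers alongside.

He should run the experiment in the medium he has chosen and present the result as grams of diols per gram of acetate.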